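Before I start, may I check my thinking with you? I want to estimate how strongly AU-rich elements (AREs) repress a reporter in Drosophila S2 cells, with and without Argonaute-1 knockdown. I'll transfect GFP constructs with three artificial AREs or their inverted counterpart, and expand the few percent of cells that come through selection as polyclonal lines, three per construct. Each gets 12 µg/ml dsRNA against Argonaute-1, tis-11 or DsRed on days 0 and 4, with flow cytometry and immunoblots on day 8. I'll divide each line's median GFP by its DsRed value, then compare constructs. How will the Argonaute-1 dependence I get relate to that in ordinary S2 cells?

Let's start with the DNA and see who gets left behind. Only a few percent of cells survive selection, so could we be keeping unusual ones that repress AREs without Argonaute-1? Survival mainly reflects plasmid uptake, integration and expression of the resistance marker. Nothing rewards bypassing Argonaute-1, which is present throughout selection. To hide a real dependence, such cells would have to dominate three independent pools, each with many founders. That is very unlikely.

Next, the integrated copies make RNA. Copy number and position differ between lines, but dividing by the same line's DsRed-treated value cancels those. Could very high expression swamp tis-11 and let transcripts escape repression? It could in the brightest cells, but it would have to affect the typical cell to move our median much. We have the test built in, because a clear, ARE-specific rise after tis-11 knockdown shows that the reporter is under regulation.

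Then RNA becomes GFP, which is lost by degradation and division. Argonaute-1 depletion may slow growth or alter general translation, but both constructs share those effects, so they should largely cancel. Eight days also allows several turnovers of the GFP pool. What we may leave behind is some Argonaute-1 protein, and a substantial remainder would make us underestimate dependence. Two doses should deplete it well, and the immunoblots will tell us.

So we should get about the same Argonaute-1 dependence as this reporter would show in ordinary S2 cells at the same degree of knockdown, with no reason to correct for selection. Our number is the fold change of the ARE lines divided by that of the inverted lines. A value above one indicates ARE-specific relief, while a value near one, with good depletion and a clear tis-11 response, indicates little dependence. It measures the repression that knockdown relieves, so the tis-11 value gives us a lower bound on total ARE repression.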